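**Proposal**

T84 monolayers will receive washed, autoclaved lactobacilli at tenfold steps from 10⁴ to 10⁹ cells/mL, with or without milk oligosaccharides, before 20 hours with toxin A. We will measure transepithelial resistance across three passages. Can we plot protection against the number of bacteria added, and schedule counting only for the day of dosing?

**Review**

This resembles assays in which the dose changes overnight, so that the number added misdescribes the exposure. Live lactobacilli given oligosaccharides can climb from 10⁵ to 10⁸ cfu/mL or more, while heavy inocula get there unaided. That may partly explain why their synergy peaks near 10⁵ and disappears above 10⁷, and why they need final counts as well as titration under challenge.

All of that growth requires living cells, and yours are autoclaved. Your doses will stay tenfold apart, and the sugars cannot increase them.

Count the stock once in a chamber, dilute it, and plot protection against cells added, with passage as the replicate. Whether killed cells protect at all is for the curve to show. There is no need to schedule final counts or to centre the series on the live-culture optimum.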